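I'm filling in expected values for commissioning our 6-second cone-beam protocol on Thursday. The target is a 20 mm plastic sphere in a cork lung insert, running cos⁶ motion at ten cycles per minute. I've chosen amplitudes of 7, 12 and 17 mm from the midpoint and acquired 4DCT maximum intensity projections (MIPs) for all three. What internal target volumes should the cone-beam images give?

Enter about 8.6 cc for 7 mm, leave 12 mm to be measured, and enter about 5 cc for 17 mm.

The sphere occupies V = πd³/6 = 4.2 cc. At amplitude A, it sweeps V + πd²A/2, so your MIPs should approach 8.6, 11.7 and 14.9 cc. Fast scans follow those values up to 10 mm. From 15 mm, they give only about 1.2V, because positions outside the exhale pause appear at too few angles to be contoured. Covering a full cycle does not prevent this, and the drop is too sudden to interpolate across.

On Thursday, switch off metal artifact reduction, which can trigger the drop earlier. Segment everything at −600 HU and tidy artifacts under one lung window. Match on the phantom body, then compare each contour with its MIP. Add a 60-second acquisition wherever the volume falls short, expecting recovery to within roughly 1 cc.

These boundaries come from a single scanner model and sphere size, so confirm them locally. Never record the shrunken contour as the true envelope.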